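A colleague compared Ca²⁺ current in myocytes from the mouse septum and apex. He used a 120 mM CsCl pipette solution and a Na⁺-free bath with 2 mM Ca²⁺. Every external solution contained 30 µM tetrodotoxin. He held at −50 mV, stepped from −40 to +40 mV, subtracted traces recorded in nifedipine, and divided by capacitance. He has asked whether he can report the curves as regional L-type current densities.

A difference current arises from whatever the added drug blocks. When that drug is tetrodotoxin and the bath lacks Na⁺, the difference includes both Ca²⁺ entering and pipette Cs⁺ leaving through Na⁺ channels. The two can cancel, which is why that measurement requires an impermeant internal cation.

Here, tetrodotoxin was present on both sides of the subtraction. The Na⁺ channels were blocked throughout, as well as largely inactivated by the holding potential, so Cs⁺ movement through them contributes nothing appreciable. The nifedipine-sensitive current can be read as L-type current in the usual way. Internal Cs⁺ is doing its normal job of suppressing K⁺ currents, and he has no reason to replace it.

The analysis is sound, subject to the routine checks. He should confirm that the current was stable before nifedipine, since rundown affects its measured size, and that both regions were recorded at similar times after break-in. He can then report the current–voltage curves and compare their peaks, stating how many cells and hearts contributed.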